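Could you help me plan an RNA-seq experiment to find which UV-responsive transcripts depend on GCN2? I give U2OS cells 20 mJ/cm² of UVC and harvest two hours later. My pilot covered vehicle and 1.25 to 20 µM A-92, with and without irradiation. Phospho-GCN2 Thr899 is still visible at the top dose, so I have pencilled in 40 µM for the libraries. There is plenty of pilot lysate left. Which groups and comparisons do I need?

The usual approach is to add inhibitor until autophosphorylation disappears, but A-92 can stop eIF2α phosphorylation while Thr899 remains strong. Higher doses can themselves raise phospho-eIF2α, so 40 µM risks filling your libraries with drug-induced stress transcripts.

Settle the dose first. Blot the leftover lysates for phospho-eIF2α Ser51, total eIF2α and a loading control. With R as phospho divided by total, calculate (R for UV plus drug − R for vehicle alone) / (R for UV plus vehicle − R for vehicle alone). Take the lowest concentration that gives nearly zero and leaves unirradiated cells no higher than baseline, however dark Thr899 looks.

Then sequence biological replicates of four groups: vehicle, drug, UV plus vehicle, and UV plus drug. Test the interaction between drug and UV to identify candidate transcripts.

Experience with A-92 differs between labs, so verify that GCN2 knockdown also suppresses the Ser51 rise and affects your leading candidates similarly. Some UV responses survive GCN2 depletion, so their persistence is no reason to add more drug.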